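Cutting chosen neurons out of a frozen section with a laser requires seeing their shapes after ethanol and xylene. You might expect no fluorescent protein to manage that. Soluble ones do vanish, probably seeping from broken cells, but attach one to a protein threaded several times through the membrane, and the outline remains.

Or take a nematode whose gut glows so brightly that it hides your reporter. A quick plunge into 95°C water sounds ruinous. Yet most of that glow goes, for reasons unknown, and membrane-anchored reporters generally shine on. In both cases, something held in place comes through a treatment we would have rejected.

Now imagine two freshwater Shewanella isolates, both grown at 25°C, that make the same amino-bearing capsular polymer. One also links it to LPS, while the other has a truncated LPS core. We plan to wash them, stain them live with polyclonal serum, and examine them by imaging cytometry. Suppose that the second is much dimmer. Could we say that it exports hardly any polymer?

We are trusting gentle preparation to give the complete picture, when being held in place may matter more than being treated gently. The LPS-linked polymer is like our anchored reporters. The second isolate's capsule may be like the soluble ones, so we could be reading poor retention as poor export. The difference is that here the harsh treatment may itself provide the anchor.

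So we cannot say that yet. On deep-rough cells, an amino-bearing capsule can stain weakly and capriciously alive, but strongly with polyclonal serum after dilute formalin. Formaldehyde probably bridges those amino groups to nearby chains and proteins. In Shewanella we can only suspect as much, so split several cultures. Stain one portion live, and put the other, gently pelleted and unwashed, into PBS with 0.5% formalin overnight at room temperature before staining. If capsule was being lost, the fixed cells should be brighter and more consistent, while preimmune and polymer-negative controls should stay dark.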